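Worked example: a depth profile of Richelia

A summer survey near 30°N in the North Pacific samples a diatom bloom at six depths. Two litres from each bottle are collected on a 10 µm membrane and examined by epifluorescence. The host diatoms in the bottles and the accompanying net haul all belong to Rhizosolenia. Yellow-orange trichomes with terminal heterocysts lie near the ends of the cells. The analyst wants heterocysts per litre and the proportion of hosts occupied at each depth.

Direct counting on the membranes is appropriate here. Filter counts can fail in Hemiaulus hauckii blooms in this region, where Richelia may fluoresce red like the chloroplasts and be obscured by the filter. That situation calls for identifying symbionts by shape in live cells crushed on glass. The hosts in this survey, however, are all Rhizosolenia, whose symbionts show orange on filters, as these do. There is no need to derive ratios from crushed cells.

The profile is obtained in the ordinary way.

1. Note the volume filtered for each depth. Scan the entire membrane or, if it is crowded, a known fraction of the filtration area spread across its surface.
2. Count every Rhizosolenia cell in the scanned area, and mark whether it contains an orange trichome with a terminal heterocyst. Keep cells covered by debris in the host total, but leave them out of the number scored for symbionts.
3. Count the heterocysts inside hosts. List any trichomes lying outside hosts separately.
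4. Find the volume examined by multiplying the volume filtered by the fraction of the area scanned. Scanning half of one of these membranes corresponds to one litre.
5. Divide the heterocyst count by that volume to obtain heterocysts per litre, and do the same for hosts.
6. Divide occupied hosts by hosts scored to obtain prevalence.
7. Report the raw counts with the concentrations. Estimate uncertainty from replicate filters where available, remembering that heterocysts sharing a host are not independent observations.

Each depth has its own direct count, so the six values can be plotted as they stand. They describe how much Richelia is present, while its rate of nitrogen fixation requires a separate measurement.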